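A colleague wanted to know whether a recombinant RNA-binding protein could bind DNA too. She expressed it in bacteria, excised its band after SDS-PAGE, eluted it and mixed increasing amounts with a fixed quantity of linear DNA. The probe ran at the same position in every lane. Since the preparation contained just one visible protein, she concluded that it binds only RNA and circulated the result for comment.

The conclusion is premature, because the protein may already have been loaded with bacterial RNA. Even boiling in SDS and gel purification can leave enough to obscure DNA binding, and adding more of that stock adds more RNA too.

She should run parallel titrations of mock-incubated and RNase-pretreated protein. A starting digest for 500 ng is 0.5 units of RNase A with 20 units of T1, held at 37°C for half an hour before DNA is added. The gel also needs DNA alone, DNA with every RNase concentration used, and each protein portion alone. Binding is credible when free probe declines with dose and none of those controls reproduces the new band.

Another blank result means little unless the treatment worked. She should spin the sample to confirm solubility, look for residual RNA on a stained gel, and expect an A260/280 around 0.5–0.7 after removing digested material. Should either solubility or RNA removal fail, she can try anion exchange or on-column washing with 4–8 M urea followed by refolding. RNA removal alone will not repair misfolded protein.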